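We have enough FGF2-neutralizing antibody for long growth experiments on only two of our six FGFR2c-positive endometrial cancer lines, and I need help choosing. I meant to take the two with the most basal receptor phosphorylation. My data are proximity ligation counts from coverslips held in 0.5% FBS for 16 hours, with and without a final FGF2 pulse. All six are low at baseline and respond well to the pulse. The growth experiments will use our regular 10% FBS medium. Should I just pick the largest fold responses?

Your counts come from starved cells, whereas the antibody will be used on cells growing in 10% FBS. Starvation can turn down endogenous FGF2 and erase basal phosphorylation without impairing the response to a pulse. Your best candidates could therefore look inactive. Fold response only shows that a line can use supplied ligand, and a line already stimulating itself fully may barely respond in growth medium.

Rebuild the shortlist from full-serum measurements.

1. Bring each line to 60–70% confluence over about two days in 10% FBS. Rinse, and give the ranking coverslips fresh 10% FBS and their partners 0.5% for 16 hours.
2. Finish each group with 30 minutes of vehicle, vehicle plus 10 ng/mL FGF2, 300 nM infigratinib, or FGF2 plus infigratinib, all with 5 µg/mL heparan sulfate.
3. Fix with 4% paraformaldehyde for 30 minutes and repeat your FGFR2/phospho-FGFR assay with single-antibody controls. Stain unpulsed coverslips from both media for FGF2.
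4. Work out puncta per nucleus, then subtract the inhibitor value from the vehicle value. Favor FGF2-positive lines with a large difference in full serum. Losing both ligand and basal signal in 0.5% FBS would explain your flat screen.
5. On the leaders, check that the signal withstands a rinse and half an hour in low serum, since FBS could be supplying the stimulus. Use FGF2 knockdown to confirm that the cells make the active ligand.
6. Spend a little antibody on overnight neutralization in full serum against matched IgG, making sure your probes do not bind that species. Titrate from 25 µg/mL, a dose taken from organoid growth assays.

Advance the two lines whose signal most clearly depends on their own FGF2, if any qualify. Check all six individually, because this masking is documented in only one endometrial line. Other labs' findings are mixed, and certain sarcoma cells maintain FGF signaling without serum.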